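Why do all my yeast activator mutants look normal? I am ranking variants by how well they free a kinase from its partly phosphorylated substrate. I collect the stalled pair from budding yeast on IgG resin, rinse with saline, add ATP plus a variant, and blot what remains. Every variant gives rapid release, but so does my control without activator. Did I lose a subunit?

Your saline rinse lacks nucleotide, so what you lost may be the kinase's bound ADP. An emptied site accepts ATP immediately, bypassing the slow exchange an activator could regulate and making every variant look alike.

Preincubate the resin with 10 µM ADP and 10 mM MgCl₂, long enough that ATP-only release stops decreasing. Without rinsing again, add 100 µM ATP with or without activator, holding the nucleotide ratio constant. Compare time courses against unloaded resin, since this explanation needs checking for your kinase. If loading restores dependence on wild-type activator, rank your variants that way.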